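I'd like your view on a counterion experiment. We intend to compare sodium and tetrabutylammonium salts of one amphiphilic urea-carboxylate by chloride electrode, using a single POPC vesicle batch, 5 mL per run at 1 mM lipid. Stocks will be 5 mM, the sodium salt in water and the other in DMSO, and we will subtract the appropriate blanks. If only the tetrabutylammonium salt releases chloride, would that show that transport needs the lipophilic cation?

Your two samples differ in how they are delivered as well as in what they are. For substances that gather into assemblies, the starting solvent can influence the activity eventually measured. A blank cannot correct for this, because it contains none of the substance.

The salt that you suppose will fail is also the one coming from water. In this assay, one and the same urea-carboxylate salt can give modest efflux from DMSO and none of significance from plain water. You could therefore obtain your result without the cation mattering at all. The effect isn't consistent across laboratories, and for reasons not understood, some of these compounds do about as well from 95:5 water/ethanol as from DMSO in a pH-gradient assay.

Base the comparison on 5 mM neat DMSO stocks of both salts, confirming that each dissolves. Begin with 100 µL added straight to the stirred vesicles, and work upwards alongside solvent blanks. Then run both from water at matching doses to see whether delivery matters in your hands. Credit the cation only if the gap survives with both in DMSO, and state the stock solvent and concentration.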